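Anyone tracking cell clones by sequencing their vector insertion sites would assume that demanding a close match to the reference genome removes only junk. Yet one clone's reads can fail together, possibly because its DNA differs locally from the reference, and the largest clone disappears.

Drug designers meet something similar when scoring protein pockets by how many clusters of simulated probes they attract. A cutoff borrowed from soluble proteins rejects many real pockets in membrane receptors, probably because competing sites draw probes away. Both rules demand something that some true cases lack.

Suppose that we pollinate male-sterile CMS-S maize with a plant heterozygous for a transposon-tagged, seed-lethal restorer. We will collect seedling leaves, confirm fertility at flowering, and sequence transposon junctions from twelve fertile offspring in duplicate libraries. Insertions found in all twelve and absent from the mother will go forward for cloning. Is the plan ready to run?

Not until we examine "all twelve". An absolute requirement discards any true candidate with one atypical observation. The causal insertion corresponds to the lost clone or pocket, and the atypical observation is a fertile plant without it.

Such plants exist. Mutations at many loci restore CMS-S pollen, and because only restored pollen functions, every cross selects for new ones. If 2–6% of offspring are exceptions, an illustrative range, the plan loses the right gene about 22–52% of the time. Unlike the rejected reads, the missing evidence cannot be recovered by reanalysis, because the insertion is truly absent.

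Keep insertions present in at least ten of twelve, even if perfect matches appear. Confirm each noncarrier by PCR, then cross it with a CMS-S heterozygous carrier. About half defective kernels means an allelic restorer and counts against the candidate. Normal kernels indicate a different restorer, and the candidate stands.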